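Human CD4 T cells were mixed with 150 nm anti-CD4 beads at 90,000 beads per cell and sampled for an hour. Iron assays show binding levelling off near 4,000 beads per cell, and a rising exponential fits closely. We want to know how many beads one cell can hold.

Suppose we offer D beads per cell, but only a fraction f bind well. Binding stops when those beads run out or capacity C is reached, so the plateau is roughly min(fD, C). With small f, cells can stall half full while 95% of beads remain free. Waiting adds little, but n fresh portions give roughly min(nfD, C).

Therefore, incubate for 30 minutes at 4°C, pellet, discard the supernatant, and repeat with fresh beads. Report capacity where loading stops rising, allowing for background on antigen-negative cells. Uneven bead reactivity is unproven, but replenishing tests the plateau directly.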